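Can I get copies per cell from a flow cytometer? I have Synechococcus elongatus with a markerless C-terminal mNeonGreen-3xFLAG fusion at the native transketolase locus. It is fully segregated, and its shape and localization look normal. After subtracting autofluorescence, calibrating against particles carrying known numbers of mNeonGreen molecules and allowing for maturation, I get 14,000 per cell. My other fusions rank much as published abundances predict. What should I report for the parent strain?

Most people would report the calibrated number, but that assumes the fusion is as plentiful as the untagged enzyme. With your species and tag, expect only about half as much. A cytometer inherits this shortfall just as a microscope does, because the cells really contain less protein. Your rankings cannot expose it, since halving everything leaves the order intact.

Divide by the ratio of tagged to wild-type abundance, taking 0.5 until you have your own value. I would report about 28,000 copies and state the assumption. Putting symmetric error bars around 14,000 would ignore the likely direction of the error.

This default has limited support, and your enzyme could lose more or nothing at all. To find out, grow about four cultures of each strain side by side and run whole-cell lysates by mass spectrometry. Compare transketolase peptides present in both strains, normalize to the bulk proteome, and substitute that ratio for 0.5. Also run a western blot for free mNeonGreen, which your cytometer would count as enzyme.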